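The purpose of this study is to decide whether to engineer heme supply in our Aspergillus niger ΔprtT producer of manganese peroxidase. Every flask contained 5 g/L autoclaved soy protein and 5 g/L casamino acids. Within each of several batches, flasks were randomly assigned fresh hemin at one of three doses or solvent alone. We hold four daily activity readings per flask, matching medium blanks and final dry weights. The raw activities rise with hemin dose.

The standard approach treats a response to a heme source as evidence of heme limitation, which can fail when that source also adds protein. Hemoglobin is the problem case. About 5–7.5 g/L soy protein or skim milk can reproduce its effect even without prtT, and serum albumin is too weak a control to reveal this. Here, however, every flask had the same soy supplement and only hemin varied. Added protein cannot explain a difference between groups, so we will use the standard comparison.

1. We will convert initial assay rates to U/L and subtract the medium blank for the corresponding dose and day, since hemin can contribute background signal.

2. Each flask will count as one replicate. Repeated assays of a sample will be averaged, and successive days will be treated as repeated measurements.

3. The primary outcome will be day-four activity. For each dose, we will estimate the gain as mean activity with hemin minus mean activity with solvent, adjusting for batch and reporting a 95% confidence interval. We will also test for a trend across doses.

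4. We will plot the full time courses to distinguish a higher titre from an earlier peak. Final activity per gram of dry weight will show whether extra growth accounts for the gain.

5. If a clear gain remains, we will conclude that heme availability limits active enzyme in this medium and proceed with heme supply engineering. The best hemin dose will become the benchmark for new strains, which will be grown with the same soy supplement. If the intervals are too wide to judge, we will add batches before deciding.

Reported responses to hemin are inconsistent across laboratories. Our conclusion will cover this strain and medium, and anyone applying it elsewhere should first repeat the hemin and solvent comparison.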